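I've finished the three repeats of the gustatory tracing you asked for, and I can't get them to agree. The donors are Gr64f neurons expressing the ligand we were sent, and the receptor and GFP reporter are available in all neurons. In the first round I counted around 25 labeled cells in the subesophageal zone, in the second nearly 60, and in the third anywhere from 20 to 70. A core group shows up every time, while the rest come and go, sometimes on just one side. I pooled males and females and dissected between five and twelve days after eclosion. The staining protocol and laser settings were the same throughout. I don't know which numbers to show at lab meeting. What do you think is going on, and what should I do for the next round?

My best bet is that the core group represents your strongest partners, while the rest are weakly contacted cells hovering around the detection threshold. Reporter accumulates with time, so a range of five to twelve days could explain much of the spread, and differences in rearing temperature would add to it.

The next possibility is ligand-independent receptor activation, which also tends to increase with age and could produce scattered, one-sided cells. Flies with receptor and reporter but no driver will tell you, because background persists in them while real tracing disappears. Sex may contribute too, as may variable donor expression, so check whether the dim brains also have fewer labeled Gr64f axons.

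For the next round, collect flies within 24 hours of eclosion, keep them at 25°C with the same food and density, and separate the sexes. Dissect about ten brains per sex at five days and again at twelve, with matched no-driver siblings stained alongside. If that is too much, use females only. Include nc82 so you can define the same region each time, and count blind with one threshold, scoring each side separately and recording core and extra cells apart.

If the extras increase with age only when the driver is present, they are probably weak contacts, and you should standardize on the age that gives the best separation from controls. If they appear in controls too, use younger flies or a less leaky receptor insertion. Should the counts still vary, report how often each identifiable cluster is labeled, and compare the consistent ones with sugar neuron partners in FlyWire. If driver-dependent cells have no match there, ask which ligand you were sent, since synNotch ligands fused to neurexin, syntaxin, Dpr10 or DIP-gamma can label non-partners, probably through nonsynaptic contact. Evidence on this is mixed, so check whether a synaptobrevin or syndecan fusion loses those cells while keeping the known partners.

At lab meeting, show all three rounds, with one dot per brain, colored by round, and explain that age and sex were mixed. Lead with images of the core group, since that is your reproducible result, and call the others provisional. It's also worth checking your notes beforehand to see whether the second round simply contained older flies.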